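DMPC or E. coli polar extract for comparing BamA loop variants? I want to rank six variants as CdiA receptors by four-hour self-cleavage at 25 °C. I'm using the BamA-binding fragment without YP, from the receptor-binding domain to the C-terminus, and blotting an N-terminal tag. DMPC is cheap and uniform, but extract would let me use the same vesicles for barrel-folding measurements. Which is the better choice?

Sharing vesicles assumes that two activities of one protein tolerate the same surroundings. If they proceed by different routes, one may be switched off altogether, and then no mutation can make it look any worse.

That's the position here. Extract allows BamA to fold barrels, but CdiA, which seems to need BamA only for docking before inserting on its own, shows no detectable cleavage in it. Every variant would look dead as a receptor, as would wild type. You would lose the ranking, and might mistake variants that still fold barrels for separation-of-function mutants.

Go with DMPC, because a good folding lipid isn't necessarily a good CdiA lipid. Only saturated C10 to C14 phosphatidylcholines are known to support this cleavage, and the C14 one, DMPC, leads. Receptor-free cleavage is modest enough to leave a wide window, from about a tenth in empty liposomes to over 70% with wild-type BamA. Reconstitute each variant at around 600 lipids per protein, match them at 2.5 µM, and add 1 µM CdiA. Put both reference samples on every blot, and make separate vesicles for folding.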